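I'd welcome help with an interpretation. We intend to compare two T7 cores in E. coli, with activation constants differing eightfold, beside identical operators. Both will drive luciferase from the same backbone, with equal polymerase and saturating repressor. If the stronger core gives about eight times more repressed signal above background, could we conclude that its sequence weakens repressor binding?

You are treating activity under a block as evidence that the blocker binds badly. But even a properly working inhibitor can leave some output. The drug LDN-193189, for instance, leaves part of one growth factor's signal despite being demonstrably active, possibly because another receptor contributes. Your repressor could likewise be binding normally, and you would be redesigning a sound junction.

That result is what unchanged binding predicts. Repressed T7 promoters keep a leak, δx, which extra repressor doesn't abolish. Since x is polymerase level divided by the core's activation constant, and δ belongs to the operator arrangement, eightfold more drive gives about eightfold more leak.

Measure both constructs without polymerase to exclude host promoters. Then titrate repressor on one, and fit a competitive-binding model with δx added and the activation exponent fitted from a polymerase titration. Predict the other's curve by changing only its activation constant. Suspect altered binding only if the measured transition departs from that prediction.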